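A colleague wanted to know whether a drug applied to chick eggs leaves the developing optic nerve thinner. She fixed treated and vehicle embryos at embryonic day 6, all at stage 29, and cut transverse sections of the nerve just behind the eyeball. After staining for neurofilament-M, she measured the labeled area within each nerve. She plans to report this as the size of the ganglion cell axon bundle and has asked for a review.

Keep the neurofilament-M stain and measure the bundle as planned.

This marker causes trouble when it is used to count cell bodies inside the early chick retina. There, precursors of amacrine, horizontal, bipolar and photoreceptor cells express it for a time, and some migrate toward the vitreal surface just as ganglion cells do. A count in that tissue would call for Islet1-positive, Prox1-negative cells, with cholinergic amacrine cells excluded at day 6.

Her sections, however, pass through the nerve behind the eye. Those precursors stay in the retina, and the retinal neurons that send axons into the nerve are ganglion cells. The usual reading of the stain holds, and she needs no additional cell type markers.

She can finish the work in five steps.

1. Use sections at the same distance behind the eyeball in every embryo. Discard torn or oblique ones, since a slanted cut enlarges the profile.
2. Confirm that both groups were stained together, and use a section without primary antibody to judge background.
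3. Take all images at the same settings, avoiding saturation, and code the files to conceal the treatment.
4. Outline each nerve, apply one threshold rule throughout, and multiply the number of positive pixels by the area of one pixel.
5. Average several sections to obtain one value per embryo, then compare groups with embryos as the replicates. Her stage matching already guards against comparing younger nerves with older ones.

The result should be reported as the neurofilament-positive cross-sectional area of the optic nerve. Area depends on the thickness and packing of axons as well as their number, so it should not be converted into a cell count. It does answer her question about the size of the bundle.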